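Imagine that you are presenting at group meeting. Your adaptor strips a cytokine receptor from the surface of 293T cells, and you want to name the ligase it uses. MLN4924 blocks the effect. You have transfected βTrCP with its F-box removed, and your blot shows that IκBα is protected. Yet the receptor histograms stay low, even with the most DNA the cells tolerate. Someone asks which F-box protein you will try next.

Tell them that you haven't finished with βTrCP. Your blot shows that the construct protects IκBα, and that is all it shows. A different target can need βTrCP and still go unrescued at every dose. We know this mainly from one adaptor, so I can't tell you how common it is. You have to check yours.

Take out both βTrCP genes with CRISPR and sequence every copy. Then put βTrCP1 back stably in one line and βTrCP2 in another. Why separately? Because an adaptor can have a preference. HIV-1 Vpu mostly uses βTrCP2 to degrade CD4 and tetherin.

Now, line by line, divide surface staining without your adaptor by staining with it. If the ligase matters, that number sinks toward one in the knockout and climbs with the right paralog.

Bring along an adaptor mutant that cannot bind βTrCP. It should match wild type in the knockout. If it doesn't, ask what else the mutant stopped binding. And if the verified knockout rescues a known target while your receptor still disappears, then go and try another ligase.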